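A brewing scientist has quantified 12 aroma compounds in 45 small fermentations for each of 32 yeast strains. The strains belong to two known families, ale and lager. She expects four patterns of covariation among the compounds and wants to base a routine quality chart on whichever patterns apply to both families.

**1. The key step is to fit all strains together with some loadings held identical. How is this done?**

After standardizing within strains, fit Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, where C contains 4−s universal columns and Bₖ contains s columns for family k. Begin with pooled loadings and family residuals. Decompose Xᵢ[C, Bₖ] = UDVᵀ by SVD, take Fᵢ = √45·UVᵀ, and regress the data on the corresponding scores, across all strains for C and within families for Bₖ. Repeat until the fit stabilizes.

**2. Which patterns belong on the chart?**

Calculate explained variance R(s) for every s from 0 to 4. Use C from the model with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], examining both endpoints by eye because the ratio excludes them. Compare restarts and nearby models, since family patterns that merely resemble each other can appear universal.

**3. Would a congruence of .89 between separate ale and lager PCAs overturn that choice?**

It would not. Independent fits pick up different noise, and rotation can leave universal and family patterns entangled. Exactly shared components therefore frequently score under .95, even when rotated to match as well as possible.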